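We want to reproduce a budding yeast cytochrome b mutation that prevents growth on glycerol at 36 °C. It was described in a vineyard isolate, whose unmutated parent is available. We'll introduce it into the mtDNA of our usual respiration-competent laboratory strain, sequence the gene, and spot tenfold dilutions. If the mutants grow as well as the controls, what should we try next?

You would be sharing one altered gene with the original, while everything around it came from elsewhere. Some defects appear only when two variants meet, and the second can be invisible in a strain that has it alone. Your laboratory mtDNA might lack such a variant from the vineyard isolate, so good growth wouldn't show that the mutation is harmless.

That is a suspicion in yeast, but it is established for one pair in fruit flies. The mitochondrial mutation CoI T300I is lethal in the warm alongside CoIII leucine 109, and is rescued by the commoner proline.

Before trying harsher plates, compare all the mitochondrial coding sequences of the two strains. Remake the mutation in the vineyard parent's mtDNA, and move that genome by cytoduction into a version of your laboratory strain that has no mtDNA. Do the same with the unmutated genome, confirm homoplasmy, and spot both beside your first mutants. If a mitochondrial partner is responsible, only the mutant with vineyard mtDNA should fail at 36 °C. If it grows too, examine nuclear differences.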